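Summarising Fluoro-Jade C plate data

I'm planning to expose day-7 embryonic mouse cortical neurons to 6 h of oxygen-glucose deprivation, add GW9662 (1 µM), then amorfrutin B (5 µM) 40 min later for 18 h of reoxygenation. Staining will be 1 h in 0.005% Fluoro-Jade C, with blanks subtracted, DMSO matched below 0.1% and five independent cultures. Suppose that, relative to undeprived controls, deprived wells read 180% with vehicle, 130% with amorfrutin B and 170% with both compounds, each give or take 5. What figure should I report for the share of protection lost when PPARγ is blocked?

Protection is the fall in degeneration signal produced by amorfrutin B, which is 180 − 130 = 50 percentage points. With GW9662 present, 10 points remain, so 40 of the 50 are lost. Any constant staining background cancels in these differences.

The main alternative is that GW9662 damages neurons independently. To explain the whole reversal, it would have to add 40 points, half as much as the deprivation itself. That is unlikely at 1 µM, a modest working concentration generally tolerated by cultured neurons, with DMSO matched. A small contribution of 5 points would only lower the estimate to 70%, leaving the interpretation intact. Deprived wells given GW9662 alone would measure any such contribution. The order of addition is also appropriate, since this covalent antagonist has 40 minutes to occupy PPARγ before the agonist arrives.

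The figure to report is (170 − 130)/(180 − 130), or about 80% of protection lost with GW9662. If the three uncertainties of 5 are independent, they propagate to roughly ±13 percentage points. This supports largely PPARγ-dependent protection as measured by Fluoro-Jade C, while the remaining 20% is too uncertain to establish a separate mechanism.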